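A smooth NMR binding curve is easily mistaken for a settled affinity. Yet it follows just one proton, and another on the same molecule can give a value different enough to reorder a series of compounds. The reason is unknown. A good fit to one readout does not establish agreement between readouts.

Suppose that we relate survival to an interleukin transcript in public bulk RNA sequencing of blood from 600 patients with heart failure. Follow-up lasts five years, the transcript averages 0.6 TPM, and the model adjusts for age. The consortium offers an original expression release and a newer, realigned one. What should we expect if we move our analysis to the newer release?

The same material is being read in two ways, and the error estimated within either excludes the gap between them. Each release corresponds to a proton, and the ordering of patients to the ordering of compounds. In TCGA tumours, quantifications of a weak gene can correlate at only about 0.4, probably because read assignment matters greatly at low counts. Whether blood behaves likewise needs checking, but an apparently secure association could fade, or a new one appear.

Download both releases and fix the primary one in advance. Restrict them to shared patients, measure their correlation, and standardize each. Fit the same Cox model twice, and publish the agreement alongside both hazard ratios per standard deviation and their intervals, without assuming that newer means more accurate.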